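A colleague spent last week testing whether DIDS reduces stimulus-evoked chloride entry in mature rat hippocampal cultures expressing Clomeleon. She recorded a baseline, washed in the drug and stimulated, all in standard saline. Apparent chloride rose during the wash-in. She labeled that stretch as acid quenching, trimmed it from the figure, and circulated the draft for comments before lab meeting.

Restore the trimmed stretch, and repeat the wash-in with gluconate leaving about 8 mM external chloride. Should DIDS depolarize these neurons, chloride could flow in through pathways it leaves open, so the acid label is premature. A rise abolished by low chloride argues for entry, while one that remains implicates pH or the drug's own fluorescence. Add a pH indicator, as the replacement may shift pH too. Also record voltage in current clamp during DIDS alone. Depolarization remains a lightly tested explanation, so check whether the rise survives voltage clamp before claiming it.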